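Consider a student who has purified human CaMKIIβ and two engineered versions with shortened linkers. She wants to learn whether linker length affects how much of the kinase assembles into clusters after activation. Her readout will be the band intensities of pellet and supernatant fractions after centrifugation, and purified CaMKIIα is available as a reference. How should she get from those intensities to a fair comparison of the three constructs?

Let f be the fraction of kinase that clusters on induction. Suppose a spin collects a fraction c of the clustered protein and a fraction b of the free holoenzymes. With P and S denoting total pellet and supernatant signals,

F = P/(P + S) = fc + (1 − f)b.

A control without clusters gives F = b, so

F(induced) − F(control) = f(c − b).

The signal therefore depends on capture as well as clustering. For α, the customary 16,000 × g makes c much greater than b. For β, whose clusters are probably smaller or less dense, c stays low, and the difference can vanish into noise despite real clustering. Raising the force increases both c and b, but the control measures b, while nothing corrects for negligible capture. The procedure follows from this.

1. Old aggregates would inflate the background, so remove them at the assay's full force: 100,000 × g for 45 min at 4 °C.
2. To generate f, hold each construct at 0.5 µM for 5 min at room temperature in low-salt pH 6.4 buffer containing 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2.
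3. To obtain b, make EGTA controls at pH 7.4 without calcium, calmodulin or ADP.
4. To make c large enough, centrifuge equal volumes at 100,000 × g for 30 min at 4 °C.
5. Report both values of F and their ratio. As b approaches 1, the signal disappears, so mostly pelleted controls call for a stock check and a shorter run.
6. Because linkers may alter c, repeat at 16,000 × g, using α as the positive control.

Constructs responding at both forces form large clusters, while those responding only at the higher force probably form smaller or looser ones. That is an inference from sedimentation. Nor does the derivation make 100,000 × g optimal, which would take testing further forces.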